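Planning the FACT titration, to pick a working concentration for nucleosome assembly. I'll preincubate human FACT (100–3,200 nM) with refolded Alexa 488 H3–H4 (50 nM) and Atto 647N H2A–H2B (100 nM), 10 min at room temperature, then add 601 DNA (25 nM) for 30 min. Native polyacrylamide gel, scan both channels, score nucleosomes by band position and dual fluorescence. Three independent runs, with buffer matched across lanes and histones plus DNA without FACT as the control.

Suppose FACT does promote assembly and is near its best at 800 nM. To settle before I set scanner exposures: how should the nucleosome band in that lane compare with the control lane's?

The first consideration is what the DNA does besides serving as a template. It binds free histones indiscriminately, so dual fluorescence alone cannot prove wrapping. However, such complexes mostly smear or remain in the well. To reverse the comparison, they would have to form a strong, discrete band at nucleosome mobility in the control, which is unlikely. A salt-dialysed nucleosome marker would fix that position.

The tube and preincubation also act on the sample. Dilute histones, especially with hydrophobic Atto 647N, can stick to plastic, and FACT may protect them simply as a carrier. This could exaggerate its benefit but would not reverse it. The dyes should otherwise behave similarly in nucleosomes from either lane, and matched buffer removes differences in salt and glycerol.

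FACT itself can retain histones or shift assembly intermediates. This may reduce yield at the highest concentrations, but 800 nM is stipulated to be near the optimum, and FACT binds completed nucleosomes poorly, so the product should run at its usual position.

The nucleosome band at 800 nM should therefore be clearly stronger in both channels, plausibly severalfold as a rough estimate, while the control band should be faint or absent. Set each channel's exposure just below saturation on the 800 nM band, check the neighbouring lanes, and keep those settings across the gel.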